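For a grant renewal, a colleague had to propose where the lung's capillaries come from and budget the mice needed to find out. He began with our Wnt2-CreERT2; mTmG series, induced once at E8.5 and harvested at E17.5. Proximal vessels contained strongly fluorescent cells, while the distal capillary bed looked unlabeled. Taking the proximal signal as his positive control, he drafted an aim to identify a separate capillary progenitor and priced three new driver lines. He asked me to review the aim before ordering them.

The aim depends on an absence that this series cannot establish. Green proximal vessels show that recombined cells are visible, but do not show what share of progenitors recombined. When Cre acts briefly, reporters at Rosa26 can differ more than tenfold. With this driver, the dimmer R26R-EYFP labels far more cells than mTmG and does reveal capillary descendants. I recommended the following work before any purchase.

1. Cross driver heterozygotes to EYFP/mTmG mice and induce at E8.5. Embryos with either reporter then share the same mother and dose. This comparison matters most.

2. By flow cytometry, divide YFP-positive or GFP-positive lung cells by all live cells for each Cre-positive embryo. Calculate the EYFP-to-mTmG ratio within each of several litters, expecting wide variation.

3. If possible, confirm the difference in embryos carrying both reporters, using spectral cytometry or dedicated filters to separate GFP from YFP.

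4. Stain thick sections with anti-GFP to amplify EYFP. Use single-reporter tissue, because the antibody binds both proteins. Search confocal stacks for sparse clusters of labeled, endomucin-positive, VWF-negative capillary cells.

5. For each reporter, divide labeled capillary cells by all labeled cells to see whether the apparent mix of fates changes.

6. Confirm endothelial identity with an independent marker such as ERG, check where Wnt2 is expressed at induction, and examine tamoxifen-free embryos for leak.

I also asked him to replace the claim of a separate origin with a statement that mTmG labeling was not detected distally and that limited recombination prevents excluding a contribution. Other sources remain possible, but unlabeled capillaries will not prove that they exist, because even EYFP gives only a lower bound.

Finally, the evidence for this ranking is narrow and its mechanism is unknown. He should not use the ratio to correct old counts, and any new driver will need its own littermate comparison.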